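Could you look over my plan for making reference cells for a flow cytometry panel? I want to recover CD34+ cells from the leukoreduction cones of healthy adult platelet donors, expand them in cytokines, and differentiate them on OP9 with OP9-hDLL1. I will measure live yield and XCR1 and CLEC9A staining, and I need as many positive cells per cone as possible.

Skip the expansion step, since these non-mobilized progenitors fail to multiply in it. Plate them straight onto feeders with FLT3L, SCF, TPO, GM-CSF, IL-7 and M-CSF. Above all, replace parental OP9 with human bone marrow mesenchymal stromal cells (MSCs), irradiated and mixed 3:1 with irradiated OP9-hDLL1. In small, serum-containing cultures, this raises live yield about tenfold and enriches for cDC1-like cells.

The benefit varies between laboratories, so divide two or three cones between MSC-based and OP9-based cultures. Count XCR1+CLEC9A+ cells per progenitor after 14 days on feeders, and choose MSCs if they are clearly ahead.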